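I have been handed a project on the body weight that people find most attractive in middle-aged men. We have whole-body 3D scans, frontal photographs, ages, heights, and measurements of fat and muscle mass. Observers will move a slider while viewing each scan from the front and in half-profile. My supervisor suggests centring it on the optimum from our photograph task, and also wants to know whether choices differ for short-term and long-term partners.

My main worry is that borrowed optimum. With young men's faces, two-view 3D tends to come out about one and a half BMI units heavier than frontal photographs, enough to remove an apparent preference for slimming. Swapping raters or the men behind the transform barely matters. So I should look for an anchor from the same display, even with different observers. The evidence is thin and concerns faces, so I need to measure the offset afresh for bodies.

First I will build separate fat and muscle transforms, since BMI mixes them. I will rank the men on each component, controlling for age, height and the other component, and average about ten at each extreme. Then new shape = original + (desired BMI change / BMI gap between prototypes) × (high prototype − low prototype). I will pilot fifteen steps spanning ±4 units around the starting BMI.

Next comes the essential part. The same observers will adjust photographs and scans in randomized blocks, and I will average their scan-minus-photograph differences. A front-only 3D block will help me separate viewpoint from rendering.

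Before pooling anything, I will test each format against the starting BMI. Otherwise I could announce that people prefer leaner men when only the photographs say so.

The partner question needs a short-term minus long-term contrast within each format, followed by a test of the interaction with format. For faces I would expect around half a unit more muscle for short-term partners and no clear change in fat, but bodies may behave differently.

Finally, a mean near the slider's centre could just reflect indifference. I will inspect individual trials, confirm that observers can see the transform, and shift the range if doubt remains. Each optimum will be reported with its display, since I do not know which better matches preferences in real life.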